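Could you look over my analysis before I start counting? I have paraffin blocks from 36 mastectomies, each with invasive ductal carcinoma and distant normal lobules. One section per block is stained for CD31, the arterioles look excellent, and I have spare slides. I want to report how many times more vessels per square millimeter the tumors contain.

Costain your spares for CD36 and CD31 first. Most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels are CD31-positive and largely CD36-negative. CD31 alone could therefore shrink your baseline and inflate the ratio, however good the arterioles look.

Exclude adipocytes, and confirm that CD36-only structures have single-file red cells, laminin sheaths, and connections to CD31-positive vessels. Then count every vessel carrying either marker once and divide by area. Findings differ between laboratories, so check in a few pairs how much this changes your ratio.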